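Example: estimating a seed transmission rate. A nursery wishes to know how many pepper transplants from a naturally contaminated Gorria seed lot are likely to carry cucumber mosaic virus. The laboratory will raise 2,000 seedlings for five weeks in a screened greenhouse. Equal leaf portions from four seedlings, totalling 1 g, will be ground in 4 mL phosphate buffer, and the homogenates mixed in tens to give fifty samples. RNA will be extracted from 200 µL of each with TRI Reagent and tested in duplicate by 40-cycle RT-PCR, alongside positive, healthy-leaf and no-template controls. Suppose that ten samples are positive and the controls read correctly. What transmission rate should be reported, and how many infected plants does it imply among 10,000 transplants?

Each of your fifty samples represents forty seedlings, and a positive sample may contain more than one infected plant. The calculation therefore works from the forty negative pools: the chance that forty seedlings are all uninfected is estimated as 0.8, so the rate per seedling is one minus the fortieth root of 0.8.

Your positive control may be much richer in virus than a pool containing one infected seedling, so its success does not by itself prove sensitivity at that dilution. However, each seedling contributes 0.25 g, and a 200 µL aliquot still carries roughly 1 mg of its tissue. Cucumber mosaic virus replicating systemically for five weeks should supply far more template than 40-cycle RT-PCR needs, and a fortyfold dilution costs only about five cycles. For the true rate to be double the estimate, you would have to miss about eight of eighteen positive pools. That is unlikely for established infections, although very weak ones could escape. Diluting infected leaf 1:40 in healthy leaf would make the control a closer match.

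The test seedlings also differ from nursery plants in being screened from aphids. That is appropriate for measuring transmission from seed, and testing leaves from grown plants avoids counting virus that merely contaminates the seed coat. Five-week-old seedlings are also a reasonable match for transplants, so no germination correction is needed. Any later spread in the nursery would be additional.

I would report a seed-to-seedling transmission rate of about 0.56%, with an approximate 95% confidence interval of 0.26% to 1.0%. That implies about 56 infected plants among 10,000 transplants, with a plausible range of roughly 26 to 100.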